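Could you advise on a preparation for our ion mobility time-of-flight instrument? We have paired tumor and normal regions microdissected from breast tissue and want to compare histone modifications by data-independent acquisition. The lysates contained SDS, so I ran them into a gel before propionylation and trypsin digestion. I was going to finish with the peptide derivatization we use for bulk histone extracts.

Use 3 µl of freshly made 5% (v/v) phenyl isocyanate in acetonitrile per 10 µl of buffered peptides (pH 8.5), and incubate at 37 °C for 90 minutes. Handle the reagent in a fume hood. The in-solution version, 1% for 60 minutes, under-labels gel extracts, and ion mobility cannot restore signal divided between two chemical forms. Merely extending that reaction may not suffice. Treat these amounts as one laboratory's starting point, and look for residual unlabeled peptides in expendable gel-processed tissue, with the label searched as a variable modification.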